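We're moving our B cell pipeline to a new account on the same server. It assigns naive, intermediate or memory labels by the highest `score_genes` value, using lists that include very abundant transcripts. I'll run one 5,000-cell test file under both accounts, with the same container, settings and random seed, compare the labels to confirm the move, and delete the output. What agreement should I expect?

Most people would worry about the random draw of control genes, but your shared seed and software make that draw identical.

More interesting is that the lists compete on a number that an incidental property can raise, which favours whichever has most of it. Fungus-infected Arabidopsis families can likewise look resistant by keeping their height, probably just because they develop quickly. In your pipeline, abundant markers fit their binned controls badly, shifting each list by its own amount. Related states can end up under one label, which is why biological annotation of these cells needs expression-matched controls.

However, that error matters only when a conclusion rests on the labels being true. You're asking whether two runs agree, and any shift will be the same in both. A cell mislabelled once will be mislabelled identically again.

Expect complete agreement. Run the test unchanged, and treat any mismatch as a difference between the two setups.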